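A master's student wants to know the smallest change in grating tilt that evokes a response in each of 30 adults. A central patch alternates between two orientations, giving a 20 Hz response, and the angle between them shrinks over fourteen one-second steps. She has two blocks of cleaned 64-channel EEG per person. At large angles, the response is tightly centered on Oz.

Question 1. Which reference should she try, and why?

Answer. She should take the average of Oz, O1, O2, POz and Iz away from each channel. These sites carry similar background activity but unequal amounts of response, so the subtraction can reduce noise by a larger fraction than signal. The customary whole-head average cancels little of this local background, which can bury responses to small tilts and make thresholds less repeatable.

Question 2. Does putting Oz in its own reference erase the response?

Answer. No. Oz becomes 0.8 × (Oz − the mean of the other four), which is approximately a Laplacian. The factor 0.8 affects response and noise bins alike, so it drops out of z = (amplitude − noise mean) / noise standard deviation. Averaging the five re-referenced waveforms would erase it, since they sum to zero. She must analyze a single electrode.

Question 3. How can she tell whether it helped?

Answer. The size of any gain is uncertain, so she should calculate z-scores, counts of failed estimates and between-block ICC(3,1) under each reference. Amplitude alone cannot settle it.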